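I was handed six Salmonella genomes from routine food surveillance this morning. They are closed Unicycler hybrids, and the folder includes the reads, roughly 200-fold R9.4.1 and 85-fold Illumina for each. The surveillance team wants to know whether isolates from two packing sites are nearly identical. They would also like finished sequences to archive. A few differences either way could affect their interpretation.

My first instinct is to keep noisy reads away from such good assemblies. But Illumina polishing by itself would probably leave dozens of errors per genome, which could outnumber the real differences. The stubborn ones are thought to sit largely in repeats, and only my long reads can be placed there confidently.

So I will look up the basecaller, run the corresponding medaka model once, and then do four NextPolish rounds. The middle file will be dreadful, with errors in the low thousands. I can accept that because they will mostly be homopolymer indels, and I have enough Illumina depth to clear them. The archived genomes should have just a few errors each.

I need to ask whether the team's distances ignore indels. If so, the benefit will be smaller, and finishing with Polypolish or POLCA instead is worth considering. Polypolish tends to leave fewer substitutions but more indels.

Polisher rankings shift between datasets, so I will also finish one isolate without medaka and examine the conflicting positions against both read sets.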